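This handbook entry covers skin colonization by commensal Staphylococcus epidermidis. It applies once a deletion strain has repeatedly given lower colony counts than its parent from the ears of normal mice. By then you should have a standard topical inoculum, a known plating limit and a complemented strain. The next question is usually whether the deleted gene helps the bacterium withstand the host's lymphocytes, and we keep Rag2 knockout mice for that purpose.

The usual approach is to apply the standard inoculum to the knockouts and read equal counts as proof of immune evasion. However, that inoculum was chosen in a more restrictive host. In a permissive one, it may let a defective strain draw level, possibly because the skin supports only so many bacteria. That explanation is untested, and the effect has narrow support, so use step 1 to check it on skin.

1. Pilot parent and mutant in knockouts at the standard inoculum and at least one tenfold dilution. Give this step priority, since a defect can be invisible at one dose and large at the next. If the standard inoculum already separates the strains in knockouts, you need no dilution to show persistence.

2. Pick an inoculum at which the parent colonizes consistently, far above the plating limit, and the strains differ. Patchy parent colonization makes comparisons unreliable. If they never differ, record the range covered.

3. Confirm with roughly ten new animals per group, including the complemented strain. New animals guard against a chance result, and complementation ties the defect to the gene. Report doses that showed nothing as well.

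4. Use the same inocula in both hosts when estimating the immune contribution, because otherwise dose and host are confounded. Take each gap as the parent's mean log10 count minus the mutant's, and test the strain-by-host interaction at each inoculum. Mark the gap as a lower bound when no mutant is recovered.

5. Sample normal ears around day three and collect serum later. An early deficit precedes adaptive responses. Missing antibodies suggest failed establishment, provided the parent elicits them.

6. Match the claim to the evidence. A defect in knockouts shows a role independent of adaptive immunity without excluding evasion. Argue for immune dependence only when the strains remain equivalent near the parent's colonization threshold and the normal-mouse defect appears alongside adaptive responses.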